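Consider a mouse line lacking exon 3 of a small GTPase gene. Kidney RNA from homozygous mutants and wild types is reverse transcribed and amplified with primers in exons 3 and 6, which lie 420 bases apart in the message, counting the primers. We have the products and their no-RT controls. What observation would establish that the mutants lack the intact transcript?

Start with the possible templates. Let P be product from intact parental RNA. Spliced mRNAs sometimes reinsert into the genome as retrocopies, and recent copies preserve the primer sites and their spacing. Let R be product from their RNA, and G be product from their contaminating DNA. The 420-base band then contains P + R + G.

DNase removes G, and a blank no-RT lane confirms this. The deletion removes P. Neither affects R, so a true knockout is blank only when R is zero. That condition fails for mouse Rap1a, and how often it fails elsewhere is uncertain. Hence we first search genome assemblies with the spliced mRNA for intronless matches.

Since P and R share a length, separating them requires sequence differences. Align them and select a restriction site unique to P. After digestion, a wild type expressing both gives fragments plus uncut product, whereas a null gives only uncut product. Loss of fragments is therefore the required observation.

Incomplete digestion and heteroduplexes also leave uncut DNA. Digest pure P as a control, and sequence several knockout clones to assign their loci.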